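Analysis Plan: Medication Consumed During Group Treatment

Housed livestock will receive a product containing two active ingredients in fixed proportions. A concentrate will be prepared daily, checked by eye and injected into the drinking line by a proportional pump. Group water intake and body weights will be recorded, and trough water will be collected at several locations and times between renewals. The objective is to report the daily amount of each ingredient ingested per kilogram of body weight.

Every trough sample will be analysed for both ingredients. Each daily dose will be the sum, over sampling intervals, of that ingredient's concentration (mg/L) times water intake (L/kg).

Labelled proportions will not substitute for an assay, because the less soluble ingredient can be almost entirely lost between concentrate and trough while the other reaches target. This can happen with freshly mixed concentrate that passes visual inspection. Existing evidence is too limited to supply a correction factor, so any ingredient lacking trough measurements will have its dose reported as "not determined".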